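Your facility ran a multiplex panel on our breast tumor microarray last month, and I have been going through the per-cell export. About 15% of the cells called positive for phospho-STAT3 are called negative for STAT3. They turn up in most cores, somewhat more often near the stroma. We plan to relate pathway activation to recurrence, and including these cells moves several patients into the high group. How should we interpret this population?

Most are probably STAT3-expressing cells that fell below the total STAT3 cutoff. Phospho-STAT3 requires STAT3, but the antibodies differ in sensitivity, and activated STAT3 concentrates in the nucleus, so a cytoplasmic or whole-cell score can miss it. The stromal bias suggests that some are also lymphocytes, fibroblasts or endothelial cells, or are picking up a neighbor's signal through segmentation errors. Less likely are bleed-through and one stain blocking the other. A "total" monoclonal can also miss a phosphorylated form in fixed tissue, perhaps because its epitope is hidden, though this may not apply to your clone.

Start by plotting nuclear phospho-STAT3 against nuclear total STAT3, then view about 50 discordant cells across several cores, including those from the patients who switch groups. Clean nuclear staining with total just under the cutoff calls for rethresholding. Misplaced outlines need resegmentation, while signal that mirrors another channel needs unmixing against single-stain controls. If strongly positive nuclei have no total signal at all, ask us for single-plex stains on adjacent sections. If the mismatch persists, we can try a total antibody against a different epitope and check that phosphatase treatment removes the phospho signal.

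For recurrence, I would score nuclear phospho-STAT3 within tumor cells (cytokeratin positive, if the panel includes it), without requiring a positive total call, and score stroma separately. Fix those rules blind to outcome and use a continuous score in a Cox model, since patients near a high/low boundary switch easily. Report the analysis with and without the discordant cells, and treat the association as tentative if it depends on them.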